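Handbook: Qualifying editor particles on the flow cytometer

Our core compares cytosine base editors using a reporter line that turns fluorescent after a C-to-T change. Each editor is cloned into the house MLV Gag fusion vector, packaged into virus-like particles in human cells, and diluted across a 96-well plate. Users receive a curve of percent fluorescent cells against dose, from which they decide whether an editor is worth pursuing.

Complete these steps before rejecting an editor.

1. Build a second fusion with human-optimized Gag codons and unchanged amino acids. Native Gag codons can limit the entire fusion, even when the editor expresses well alone and the vector works with other cargo.
2. Keep the editor, tag, cleavage site, trafficking signals and helper unchanged, so that any difference has one cause.
3. Produce both versions together to limit batch effects. Per 75 cm² flask, use 400 ng envelope, 3,375 ng helper, 1,125 ng fusion and 4,400 ng guide plasmid.
4. Measure editor and p30 by ELISA, because their ratio separates loading from particle yield. AncBE4max content may roughly double. Other cargoes are untested, so measure each.
5. Run both dilution series. A fluorescence plateau alone cannot establish an enzyme's limit, since underloaded particles could saturate uptake.
6. Confirm at several genomic sites at a matched dose, because gains vary by target. If cargo and editing rise together, supply was limiting, and you should adopt the recoded fusion.
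7. Name the formulation in your report, since the score depends on packaging too.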